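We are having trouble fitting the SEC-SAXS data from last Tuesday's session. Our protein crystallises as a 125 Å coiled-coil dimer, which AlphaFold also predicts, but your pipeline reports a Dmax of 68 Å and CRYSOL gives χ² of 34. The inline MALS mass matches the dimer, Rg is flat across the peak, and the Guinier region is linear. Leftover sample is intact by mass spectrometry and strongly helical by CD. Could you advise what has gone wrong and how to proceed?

My best bet is that the data are fine and each chain folds back in solution, giving a four-helix dimer of half the length with the same mass and similar CD. That would explain both Dmax and χ². Alternative helix packings can have similar energies, so crystallisation and AlphaFold can both miss the solution form. Your checks make degradation, dissociation and aggregation unlikely.

The quickest test is to compare your Guinier Rg with the model's. A 125 Å rod should give about 36 to 37 Å, whereas a compact 68 Å particle would typically give 20 to 25 Å. Keep qRg below about 1.0 (q below 0.028 Å⁻¹ for the rod), since a fit at higher q can look linear yet underestimate Rg.

1. If Rg is small, confirm the file identity and q units, and check the distance and wavelength against that session's standard. Then get the cross-sectional radius, Rc, by fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Expect roughly 8 to 9 Å for two helices and 10 to 14 Å for four.
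2. If it is short and thick, look for a central hinge and build hairpin dimers that preserve the hydrophobic core. Fit them to the whole curve, aiming for χ² of about 1 to 2 with flat residuals. A good fit supports the fold, but settling register and orientation needs FRET, crosslinking or mutagenesis.
3. If Rg is instead near 36 Å, the pipeline has underestimated Dmax, as often happens for rods. Rerun GNOM manually, restoring any sound low-q points and scanning Dmax from 100 to 150 Å. Expect an early peak in P(r) and a long, almost linear decline.
4. If the fit remains poor, check that CRYSOL received the intended dimer, since the asymmetric unit may differ. Add missing tags and termini, and enable constant subtraction. Re-subtract using different buffer frames, particularly if the misfit is at high q.

Please send the run number, subtracted curve, CRYSOL log and exact coordinates you fitted. Mention any differences between the crystallised and SAXS constructs, since a few mutations can switch the fold. I'd reanalyse these data before requesting more beamtime.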